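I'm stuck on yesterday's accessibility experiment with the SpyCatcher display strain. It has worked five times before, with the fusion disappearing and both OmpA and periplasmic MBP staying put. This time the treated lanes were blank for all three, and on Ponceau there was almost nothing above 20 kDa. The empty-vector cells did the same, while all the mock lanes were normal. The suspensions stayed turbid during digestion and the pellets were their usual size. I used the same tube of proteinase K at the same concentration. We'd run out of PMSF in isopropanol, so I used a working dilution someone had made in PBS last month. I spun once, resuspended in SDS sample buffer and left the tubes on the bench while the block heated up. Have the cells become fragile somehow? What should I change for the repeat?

Your cells are probably fine, and the culprit is almost certainly the PMSF. It hydrolyses within hours in PBS, so last month's dilution was inactive. Proteinase K carried over in the pellet works very well in SDS and would have digested everything once the cells lysed on the bench. The turbid suspensions and normal pellets fit digestion after lysis.

For the repeat, keep the digestion as it was and make fresh 100 mM PMSF in dry isopropanol or ethanol. Chill the digests, add PMSF directly to 2 to 5 mM and leave them on ice for 10 minutes. Wash twice in cold buffer with 1 mM PMSF added just before use. Have the block hot beforehand, add preheated sample buffer and put each tube straight in at 95 to 100 °C for 10 minutes.

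To confirm the cause, include one tube that gets proteinase K immediately after the PMSF, on ice, and is then processed identically. It should look like the mock. If it does, but MBP still disappears in the full digest, then look at envelope damage.

If you can't get PMSF, use about 4 mM AEBSF, or stop with 10% TCA on ice and wash the pellet with cold acetone. Yesterday's treated samples can't be rescued, and that PBS dilution should go in the waste.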